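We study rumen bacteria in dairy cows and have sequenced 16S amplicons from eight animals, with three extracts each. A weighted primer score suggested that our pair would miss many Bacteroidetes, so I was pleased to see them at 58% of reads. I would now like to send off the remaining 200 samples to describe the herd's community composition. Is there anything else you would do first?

I would check whether 58% is too high. A phylum with poor predicted coverage can end up in excess, because its share depends on how its local members amplify relative to everything else in the rumen. Plentiful reads do not establish accuracy.

Take the extracts you sequenced and run qPCR for Bacteroidetes, Firmicutes, other major groups and total bacteria, with plasmid standards and checks of efficiency and melting behaviour. Convert each group to a percentage of total copies, then divide its read percentage by that figure. Look for values either above or below one by more than your triplicates vary. Surplus Bacteroidetes would also make Firmicutes look scarce.

Next, repeat the database search using plain mismatch counts, and see whether they fit your results better than the weighted score does. They may, although the evidence is sparse and comes from soil.

If the methods disagree materially, confirm with shotgun sequencing, since qPCR has its own biases. Try another pair on these extracts before committing the herd's samples.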